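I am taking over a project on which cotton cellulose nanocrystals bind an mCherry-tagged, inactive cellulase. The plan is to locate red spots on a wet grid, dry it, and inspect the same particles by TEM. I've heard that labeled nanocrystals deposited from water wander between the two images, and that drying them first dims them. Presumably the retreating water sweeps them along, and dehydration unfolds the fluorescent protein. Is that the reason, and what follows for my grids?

I should separate the behavior from my story about it. Bacterial cellulose nanocrystals carrying a GFP-fused binding module do move, and tend to clump, when dried from water. Their fluorescence does fall steeply if they are dried first. In 1% gelatin they clump less and can be identified in both microscopes.

That drying moves weakly attached crystals, and gelatin restrains them, is the best bet, but it is an inference. The trouble could instead be poor adhesion between protein-coated crystals and particular grids. As for unfolding, that is just my guess. Dimming alone doesn't tell me its cause, so I won't plan around rescuing a dry fluorophore.

I also have another cellulose source and another protein. Perhaps my crystals will stay put unaided, and perhaps gelatin won't suit them. I can find out directly:

1. I'll split a 0.002 mg/mL suspension of labeled crystals between two tubes. One receives its own mass of 2% food-grade gelatin, and the other its own mass of water.
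2. I'll stand them together in a 45 °C block for 15 minutes and let both cool to room temperature.
3. Using two finder grids with the same support film, I'll apply 5 µL per grid, give it 2 minutes to settle, and blot.
4. While the grids are wet, I'll log about 20 red spots on each, keeping clear of the background from the bars.
5. Once they are dry, I'll look up every spot by TEM and count those with an unclumped crystal at the logged position, noting how clearly it shows.

Those counts won't settle the mechanism, but they will tell me which preparation lets me assign bound enzyme to a particle. If water alone matches reliably, and gelatin adds nothing, I'll keep the original plan. If gelatin recovers more crystals with usable contrast, it goes into the protocol.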